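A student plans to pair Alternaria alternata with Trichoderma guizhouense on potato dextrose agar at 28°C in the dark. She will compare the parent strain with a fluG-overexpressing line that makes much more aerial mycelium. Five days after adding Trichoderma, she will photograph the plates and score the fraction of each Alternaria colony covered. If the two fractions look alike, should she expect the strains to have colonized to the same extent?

Start with how the score arises. Let S be the area of the Alternaria colony and f the fraction covered. Let d be the average amount of Trichoderma per unit of covered area, and B any amount buried out of sight. The total in the pathogen's territory is then

T = f × S × d + B.

A photograph supplies f and S. It supplies neither d nor B, so matching photographs leave T undetermined.

More abundant aerial growth can raise d. With these fungi, the thicker strain can therefore colonize more heavily while appearing to cover the same area, although the evidence is thin. Trichoderma appears to stay on top of Alternaria, and whether B explains strain differences on any host isn't established.

To estimate T, she needs a sample that includes every term.

1. Grow three or four plates per strain and photograph them on day five. Use image analysis, which might detect small differences in f.
2. Harvest each whole Alternaria colony, including the Trichoderma above it. This destroys the culture.
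3. Extract DNA from all of that material, treating every plate alike.
4. Run a validated absolute qPCR with Trichoderma-specific primers, alongside standards of known copy number.
5. Fit the standards to Cq = m × log10(n) + b, where Cq is the quantification cycle. Each sample then has n = 10^((Cq − b)/m) copies per reaction.
6. Calculate copies per colony as n × dilution factor × extract volume ÷ template volume.

The count includes spores and dead cells, so it cannot be equated with living hyphae. If a higher count coincides with sporulation, she should repeat with an earlier harvest.

She should be prepared for more copies from the thicker line, without assuming that result. If counts and coverage agree, she can use coverage for this pairing at day five. If they disagree, she should report both.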